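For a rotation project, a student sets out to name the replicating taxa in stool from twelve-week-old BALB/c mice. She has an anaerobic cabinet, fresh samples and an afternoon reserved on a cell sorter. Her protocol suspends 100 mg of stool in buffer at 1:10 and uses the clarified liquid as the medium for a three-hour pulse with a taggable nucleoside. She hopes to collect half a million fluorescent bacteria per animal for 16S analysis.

The only nutrient source during her pulse is stool liquid that is already about nine-tenths buffer.

**1. What should she expect at the sorter?**

She should expect an almost empty EdU gate. Such liquid probably fails to support DNA replication, although the explanation is not settled. Neither extra buffer nor a longer booking is likely to yield her cells.

**2. How should she revise the pulse?**

She should blend one part clarified liquid with one part reduced BHI containing hemin, which brings labeling near the level of broth itself. Washed cells go in at 1:10, with 20 µM EdU, for three hours at 37°C without oxygen. The guidance comes from healthy mice in a single laboratory, so she should first check her own animals, using a full-broth tube for comparison and subtracting a clicked no-EdU blank.

**3. What may she conclude from the sequences?**

Taxa enriched over the unsorted, incubated sample were able to replicate in the supplemented medium. She cannot claim they were dividing in the intestine, or that missing taxa were inactive.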